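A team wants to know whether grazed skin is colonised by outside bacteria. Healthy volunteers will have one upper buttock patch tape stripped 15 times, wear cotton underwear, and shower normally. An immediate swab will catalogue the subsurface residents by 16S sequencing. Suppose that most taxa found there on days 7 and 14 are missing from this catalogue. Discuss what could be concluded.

The argument depends on absence from an inventory made after material has been taken away. If the occupants left with that material, the inventory will list mostly contaminants, and almost anything found later will seem new.

Here the tape removes the outer layers, where most skin bacteria live. The volunteer's own subsurface taxa could thus be missed and later misclassified as arrivals from clothing or water. The result would not establish an outside source.

Bacterial DNA on the upper buttock can fall below detection at around 15 strips, so that depth is suitable for the graze, but the catalogue should come from about 10. Since evidence from different laboratories is mixed, the team should verify the limit by qPCR at 0, 5, 10 and 15 strips, selecting the greatest depth clearly above air-exposed blanks. Subject to that pilot, they should sample separate patches at 0, 5 and 10 strips on one buttock, and make two 15-strip grazes on the other, swabbing one on day 7 and one on day 14.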